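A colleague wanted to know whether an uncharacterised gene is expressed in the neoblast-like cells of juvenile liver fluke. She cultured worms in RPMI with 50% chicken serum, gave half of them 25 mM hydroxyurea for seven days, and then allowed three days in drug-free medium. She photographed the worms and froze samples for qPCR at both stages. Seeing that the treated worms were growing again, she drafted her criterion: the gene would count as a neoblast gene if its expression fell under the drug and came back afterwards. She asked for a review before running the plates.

This criterion could reject a true neoblast gene. After this regimen, worms resume growing within three days, but EdU-positive nuclei stay at roughly a seventh of the untreated number. A transcript confined to those cells should therefore stay low. The photographs cannot show that proliferation has returned, so she should proceed as follows.

1. Collect treated and age-matched untreated worms on days 7 and 10. In any repeat, replace the hydroxyurea daily, because it is unstable in solution.
2. Count EdU-positive nuclei on both days, using the same labelling schedule in both groups. Continuous labelling with 500 µM EdU also marks descendants, so give separate worms a final 24-hour pulse to measure current proliferation.
3. Measure nanos and argonaute alongside the candidate, and divide every readout by its age-matched control. Use the markers to judge how far the transcript should fall, since mRNA need not drop in proportion to cell counts.
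4. Advance the gene if it falls with the markers and stays low while they and EdU stay low. If it rebounds alone, it more likely reflects general growth or relief from drug stress.
5. Require a rebound only under conditions shown to let labelling return. To find them, pilot lower doses, shorter exposures and longer washouts, and choose the mildest treatment that suppresses EdU labelling. Growth inhibition begins at about 10 mM, but reversibility there is unestablished.
6. Cross-check with seven days of serum-free culture, which should leave about a fifth as many labelled nuclei and lower marker expression. Confirm specificity by in situ co-localisation.

The evidence for failed recovery is thin and covers only this regimen and a three-day washout. Cell death is unproven, and the transcript response is inferred from cell counts. If her own EdU counts recover, she should expect a neoblast transcript to recover too.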